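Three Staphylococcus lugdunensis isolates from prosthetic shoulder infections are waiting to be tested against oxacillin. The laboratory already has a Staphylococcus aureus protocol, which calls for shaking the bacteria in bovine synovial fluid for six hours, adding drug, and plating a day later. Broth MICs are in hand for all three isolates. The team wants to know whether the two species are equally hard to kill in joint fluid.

Begin with what produces a survivor count. Staphylococci aggregate in synovial fluid, the aggregates enlarge during incubation, and the drug acts on whatever has formed. Survival may thus reflect size as well as species.

From 10^5 CFU/ml, shaken S. aureus makes 5–30 µm aggregates near 6 hours and visible clumps near 9. Both are realistic forms of infection. S. lugdunensis may be smaller at the same hour, although evidence is thin and findings differ among laboratories. Equal incubation therefore cannot guarantee equal size, and copying the schedule could make a size effect look like a species difference.

It follows that size should set the dosing time. Choose a target, preferably from patient aspirates. Pilot every isolate in the intended vessel and fluid lot, looking for clumps and measuring the widest spans of SYTO 9-stained aggregates by confocal microscopy before, at and after 6 hours. Add oxacillin when each reaches the target, and calculate killing from dispersed counts taken then. Repeat with visible clumps, if they form, before drawing a broad conclusion.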